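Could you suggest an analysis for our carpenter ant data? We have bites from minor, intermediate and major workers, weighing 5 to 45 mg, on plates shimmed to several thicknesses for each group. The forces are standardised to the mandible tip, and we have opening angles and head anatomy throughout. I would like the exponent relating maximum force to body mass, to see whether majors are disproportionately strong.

Ordinarily one would adjust all workers along a common force-angle curve, but that can send the exponent in the wrong direction if the best angle changes with size. Your majors, despite opening less, might be furthest from theirs.

I would fit an anatomical force-angle curve to each worker class, each with its own optimum. Regress the optima on mass, and merge them only if the data justify it. Then multiply every force by its size's predicted peak over the prediction at its recorded angle, and refit. Such shifts are barely documented, so test for either direction.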